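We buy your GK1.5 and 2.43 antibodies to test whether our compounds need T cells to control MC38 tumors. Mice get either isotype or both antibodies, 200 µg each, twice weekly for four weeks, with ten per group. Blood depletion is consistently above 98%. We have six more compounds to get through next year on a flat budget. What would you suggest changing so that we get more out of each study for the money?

I'd make the biggest saving by sharing controls and depleting only for compounds that have already shown efficacy. Each compound needs its own isotype and depleted arms, but compounds with a compatible vehicle and schedule can share the two vehicle arms. Assuming you now run four arms per compound, two studies of three compounds take 160 mice instead of 240. Keep ten per group, since MC38 growth is variable and you are testing whether the treatment effect differs with depletion. A few extra mice in the shared controls are worthwhile.

Next, pilot less antibody. Your depletion suggests there may be room, so try two 200 µg loading doses followed by 100 to 200 µg of each weekly. That cuts use from 1.6 mg of each antibody per mouse to about 0.7 to 1 mg. Compare it with your current schedule in three or four tumor-bearing mice per regimen, checking blood just before each dose and tumor and spleen at the end, because blood can overstate tissue depletion. Stain with noncompeting clones, such as RM4-4 for CD4 and an anti-CD8 beta, alongside CD3. If cells return, keep your current schedule.

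Consider whether CD8 depletion alone answers your question. It halves the depleting antibody, and CD8 cells are the usual effectors against MC38. GK1.5 also removes regulatory T cells, which can improve tumor control by itself. Keep the combination if you need to claim dependence on T cells generally, and save single depletions for compounds you will take forward. Rag1 knockout hosts are a useful confirmation, though they also lack B cells and may cost more.

Finally, set the study length by when your groups have clearly separated, which is often around three weeks, and bank tumors at takedown for mechanism work. Both clones are rat IgG2b, so one isotype at the matched total dose covers them. Once the pilot fixes your dose, request a bulk quote for the year from single lots.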